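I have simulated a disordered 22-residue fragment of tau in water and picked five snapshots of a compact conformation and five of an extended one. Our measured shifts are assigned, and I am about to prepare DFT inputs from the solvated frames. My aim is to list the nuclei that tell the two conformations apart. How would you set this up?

Delete the waters and use only a continuum, such as COSMO (ε = 78.4). Absolute amide proton shifts will suffer, but a shared offset cancels between conformations, whereas scatter from five frozen water arrangements can erase most of the separation. Start with cheap predictors like SPARTA+, which often discriminate at least as well as DFT. Whatever the atom type, accept nuclei whose means differ by over 3.29 pooled within-state standard deviations. Experience elsewhere is mixed, so check the scatter on several residues with and without waters.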